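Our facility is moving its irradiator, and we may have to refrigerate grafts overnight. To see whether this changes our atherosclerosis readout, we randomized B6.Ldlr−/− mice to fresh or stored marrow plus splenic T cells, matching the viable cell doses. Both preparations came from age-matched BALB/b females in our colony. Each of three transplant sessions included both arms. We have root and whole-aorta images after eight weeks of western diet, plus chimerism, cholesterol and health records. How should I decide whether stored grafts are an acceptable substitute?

Treat this as a standard equivalence comparison of stored and fresh grafts.

I first checked where the cells came from. If one arm had received BALB/b cells and the other B6 cells, the mice would differ in the inherited susceptibility of their plaque macrophages, which can seemingly outweigh an alloreactive effect. Isolating that effect would require marrow-only baselines for each donor. Both your arms use BALB/b, so that concern does not apply, and you can proceed with the groups you have.

1. Set the acceptable difference before looking at the outcomes. Choose the largest shift in plaque area that would leave your usual experiments interpretable, and specify the primary site.

2. Have someone unaware of the storage condition trace the images. Reduce the tracings to one root value and one whole-aorta value per animal.

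3. Within each session, subtract the fresh-graft mean from the stored-graft mean. Plot these differences to see whether one preparation behaved unusually.

4. Estimate the overall difference with session as a block. If mice shared a cell preparation, include preparation as a random effect, because storage was applied to the whole tube.

5. Calculate the 90% confidence interval, which corresponds to two one-sided tests at the 5% level. Accept equivalence only if the entire interval falls inside your margins. An interval that straddles a margin is inconclusive, and with three sessions you may need more.

6. Compare chimerism, weight, survival and cholesterol. Storage could alter T-cell function despite equal viable counts, and any such change is part of the effect you are assessing.

If plaque is equivalent and those measures agree, adopt overnight storage for this regimen. Experience with this model is mixed across laboratories, so check its performance by keeping a fresh-graft arm in the first run after the move, if you can.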